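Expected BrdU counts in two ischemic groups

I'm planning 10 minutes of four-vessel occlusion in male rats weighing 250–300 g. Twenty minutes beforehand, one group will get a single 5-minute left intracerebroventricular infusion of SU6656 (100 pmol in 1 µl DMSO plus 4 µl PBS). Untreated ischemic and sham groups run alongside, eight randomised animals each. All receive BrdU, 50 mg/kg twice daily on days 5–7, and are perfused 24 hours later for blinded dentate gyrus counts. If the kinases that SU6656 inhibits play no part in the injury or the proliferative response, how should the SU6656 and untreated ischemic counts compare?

If the two ischemic groups differed even though the inhibited kinases were irrelevant, the cause would lie in something the sham and untreated animals never received: the solvent or the ventricular injection.

The infusate is 20% DMSO, but it contains only 1 µl of solvent, about 1.1 mg or 4 mg/kg. Dispersed through a few hundred microlitres of cerebrospinal fluid, that gives roughly 0.3–0.5%, falling quickly as DMSO enters tissue and blood and the fluid turns over within hours. A direct effect on cells dividing five to seven days later is therefore implausible. The solvent would instead have to blunt the initial injury enough to change the later response. Neuroprotection by DMSO generally involves systemic doses of hundreds of milligrams per kilogram or more, so this small, rapidly dispersing bolus is unlikely to alter the outcome of ten minutes of forebrain ischemia appreciably.

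The needle can also provoke glial proliferation, which BrdU would label. That response is concentrated around the track, however, and a lateral ventricle injection passes rostral to the dentate gyrus. Delivery at 1 µl per minute is routine, and any dentate contribution should be small beside the typically severalfold rise after ischemia. A vehicle group would formally test both possibilities, but neither changes the prediction.

The SU6656 and untreated ischemic groups should therefore have about the same BrdU counts, within animal-to-animal variation, with both clearly above sham.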